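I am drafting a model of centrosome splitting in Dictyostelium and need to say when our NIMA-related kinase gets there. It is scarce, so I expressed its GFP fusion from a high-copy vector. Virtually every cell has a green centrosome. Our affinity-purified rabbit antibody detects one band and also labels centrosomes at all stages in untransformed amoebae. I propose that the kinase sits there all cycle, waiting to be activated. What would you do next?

Both of your methods can make a transient protein look permanent, so their agreement cannot establish timing. Overexpression can extend residence, and an antibody may bind a permanent centrosomal protein hidden in the same band. The real visit could last only minutes.

Knock mNeonGreen into the end of the native gene using 500–700 base pair arms, omitting the stop codon and adding no promoter. Confirm replacement by PCR. If it is faint, use tandem mNeonGreen instead of raising expression.

Add red tubulin and film random fields by spinning disk, taking about ten slices, 0.3 µm apart, every 15 seconds. Set zero at interphase microtubule breakdown. Express each arrival or departure time t as t/A before anaphase onset A, or as (t−A)/(C−A) afterward, where C is cytokinesis.

If growth, development and mitotic duration match the parent, favor these movies, describing dark stages as "not detectable." Cross-reaction is only a possibility until you stain null or depleted cells. Activation will need its own assay, because arrival does not reveal it.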